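A faint red halo surrounds the bright cells in a root. I've been reading that it can mimic weak gene activity, although it comes from reporter protein that stayed outside its intended compartment and moved between cells. The recipients give themselves away by glowing in nucleus and cytoplasm.

Then I read about tracking injected cells with radioactive zirconium. The metal escapes as cells die and accumulates in the skeleton, which appears better colonized than it is. A metal-binding drug helps flush it out. In each case the label has a career of its own, and the image includes that history.

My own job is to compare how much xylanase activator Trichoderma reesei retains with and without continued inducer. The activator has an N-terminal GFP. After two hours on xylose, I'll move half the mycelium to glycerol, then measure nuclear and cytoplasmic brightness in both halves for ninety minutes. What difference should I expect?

I would be reading present abundance from something that can outlive its carrier. GFP matches the zirconium, and proteolysis matches cell death. If withdrawal lowers the activator, fluorescence will probably understate the drop, and I could conclude that inducer makes little difference. The analogies can't tell me by how much. Nor can I borrow their fixes: I have no drug to clear the tag, and loose GFP apparently stays in this fungus's nuclei, exactly where I expect the fusion.

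So unchanged nuclei against black cytoplasm could hide substantial loss of the factor. I'll freeze material from both halves whenever I image, extract cold with protease inhibitors, and put 20 µg per lane on an anti-GFP Western. An untagged strain and a light load of a GFP-only strain will identify the bands. I'll divide full-length signal by all GFP-specific signal, and if that fraction falls, compare the halves by their loading-normalized full-length bands.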